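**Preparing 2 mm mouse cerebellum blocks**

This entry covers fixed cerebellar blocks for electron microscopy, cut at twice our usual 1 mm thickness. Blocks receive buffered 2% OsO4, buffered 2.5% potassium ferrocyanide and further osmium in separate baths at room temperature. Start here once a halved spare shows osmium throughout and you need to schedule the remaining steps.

Ferrocyanide can remove osmium from the surface inward, so do not automatically apply osmium's square law.

1. Follow a suitable validated protocol completely, because later steps affect the outcome. With further osmium, 17–22 hours can work, although labs disagree on safe durations.
2. Lacking one, test 1.5, 6, 12, 18 and 24 hours, changing nothing else, so that differences reflect timing.
3. Inspect edge and core by electron microscopy, because brief baths can leave weak cores and long ones pale rims.
4. Adopt the shortest adequate time, since very prolonged exposure can disintegrate tissue.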